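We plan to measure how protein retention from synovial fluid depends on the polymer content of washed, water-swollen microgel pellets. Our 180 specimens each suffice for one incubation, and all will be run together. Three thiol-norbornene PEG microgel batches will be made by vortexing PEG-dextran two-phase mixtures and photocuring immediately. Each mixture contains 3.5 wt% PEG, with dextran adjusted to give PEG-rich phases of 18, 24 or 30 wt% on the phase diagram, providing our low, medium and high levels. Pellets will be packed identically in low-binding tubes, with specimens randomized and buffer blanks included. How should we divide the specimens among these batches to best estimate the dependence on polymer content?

If we knew the three polymer contents, allocation would be easy: 90 specimens at each extreme gives the most precise linear slope, while 60 per level lets us see curvature. Randomization handles differences between specimens, and low-binding tubes and blanks limit background. But either design depends on the levels being well separated in the pellets we actually incubate.

Our 18, 24 and 30 wt% describe equilibrium PEG-rich phases before curing. Does curing immediately leave them short of equilibrium? Perhaps, although diffusion across droplets tens of micrometres wide takes only seconds to tens of seconds, so that is probably the smaller concern.

Washing matters more. Dextran concentrates the PEG osmotically, and once we remove it, each network swells to a new balance set by its crosslinking and affinity for water. Gels cured at higher concentration generally remain denser, so the order may survive, but neither the values nor their spacing need do so. With the same precursors in every batch, the final contents could lie fairly close together, and differences in cure could shift them further. Identical packing does not fix this, since softer particles deform more and leave different amounts of interstitial fluid.

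We could therefore get a flat retention curve simply because the pellets barely differ. Halving the spread in polymer content quadruples the variance of the slope, whereas choosing three equal groups over two extremes raises it by only half. Nothing in the plan measures that spread, and running all 180 single-use specimens together leaves us no second attempt.

That risk is too large to allocate on phase-diagram values. We should first measure wet and salt-corrected dry masses of replicate pellets, washed, swollen and packed as for the assay. If the contents are well separated, we assign 60 specimens per batch and regress on the measured values. If they bunch together, we reformulate before using any synovial fluid.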